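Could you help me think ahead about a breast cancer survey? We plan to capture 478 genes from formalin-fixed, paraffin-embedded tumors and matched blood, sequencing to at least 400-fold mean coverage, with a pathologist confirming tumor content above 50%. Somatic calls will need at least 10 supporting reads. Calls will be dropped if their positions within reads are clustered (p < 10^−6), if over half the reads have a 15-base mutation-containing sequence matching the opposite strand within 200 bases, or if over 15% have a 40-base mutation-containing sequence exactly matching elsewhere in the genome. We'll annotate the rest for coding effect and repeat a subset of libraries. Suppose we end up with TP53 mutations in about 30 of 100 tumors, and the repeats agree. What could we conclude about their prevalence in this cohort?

It helps to follow a real TP53 mutation from the block to your tally. It is first diluted by normal cells, but at over 50% tumor content, a clonal heterozygous mutation should make up roughly a quarter of the molecules or more. TP53 mutations are usually early and often accompanied by loss of the normal allele, which raises that fraction. Fixation, extraction and capture discard many molecules, but largely without regard to a small sequence change. At 400-fold coverage, you would expect around 100 mutant reads, so even an exon with a quarter of that depth should clear ten. Small subclones and large deletions can be left behind.

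The mutation then meets your filters, which could discard it consistently in both repeats. However, real mutations fall at varied positions in randomly broken fragments, so they should rarely show clustering at p < 10^−6. A chance 15-base match within a few hundred bases has a probability of roughly one in a few million. Real palindromes raise that at particular sites, but TP53 mutations are spread over many codons, and its coding sequence is unique enough that exact 40-base matches elsewhere should be exceptional. The filters would have to remove a quarter of mutant cases to turn 40% into 30%, whereas I would expect them to lose none or perhaps one.

Could damaged DNA enter the tally instead? Your filters target the hairpin and chimeric products of fixed DNA, while residual deamination mostly produces low-frequency calls that vary between libraries. Agreement between repeats argues against much inflation from that source, and matched blood removes germline variants.

You could conclude that about 30% of this cohort carries a detectable somatic TP53 point mutation or small indel, which fits breast cancer generally. For a wider population with the same subtype mix, the 95% interval would be roughly 22–40%.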